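Components left together can keep changing outside the period that an experimenter is timing. The proteins SpyCatcher and SpyTag, which bond permanently, apparently continue joining in boiled samples awaiting a gel, possibly because one refolds. Change during storage is then credited to the timed reaction, and coupling reads too high.

**Exercise**

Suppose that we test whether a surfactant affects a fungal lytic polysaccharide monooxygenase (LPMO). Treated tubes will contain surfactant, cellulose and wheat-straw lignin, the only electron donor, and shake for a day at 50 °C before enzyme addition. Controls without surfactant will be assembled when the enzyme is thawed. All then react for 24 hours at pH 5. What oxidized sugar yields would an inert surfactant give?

**Solution**

Only one group has an untimed interval, and any change during it will be attributed to the treatment. The premixed tubes thus match the stored gel samples. Their bias, however, is probably downward: warm pre-incubation of lignin with cellulose can itself reduce yield, for reasons still unexplained. An inert surfactant could look inhibitory.

Add fresh, unwashed lignin, cellulose and enzyme together in both groups. The penalty is not found in every laboratory, so check it using replicate held and fresh tubes without surfactant, allowing equal time with enzyme. Divide the held yield by the fresh yield after subtracting blanks, and allow premixing in this comparison only if the ratio is close to one.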